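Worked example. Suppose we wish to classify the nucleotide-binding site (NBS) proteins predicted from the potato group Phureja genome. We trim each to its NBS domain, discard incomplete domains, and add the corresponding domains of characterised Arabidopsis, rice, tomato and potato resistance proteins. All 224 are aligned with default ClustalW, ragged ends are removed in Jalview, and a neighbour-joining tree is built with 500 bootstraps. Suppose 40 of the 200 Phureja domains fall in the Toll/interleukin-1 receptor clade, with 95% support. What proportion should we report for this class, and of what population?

Of the 224 sequences in the tree, 24 are references, some from distant species. Could they have created an artificial division among the potato domains? Divergent sequences can disturb an alignment and shift weakly supported branches, but to alter this count they would have to move Phureja domains across the split between the Toll/interleukin-1 receptor (TIR) and non-TIR classes. That split is far older than the separation of these plants and is marked by characteristic motifs within the NBS domain itself. A potato TIR-type domain therefore generally resembles an Arabidopsis TIR-type domain more than it does a potato non-TIR one. With incomplete domains removed and 95% support for the clade, there is little reason to doubt the division. The references simply tell us which branch is which.

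They do not belong in the denominator, because they are not part of the surveyed set. The proportion is therefore 40/200, or 20%.

The population is the predicted Phureja proteins with a complete NBS domain, since partial domains were discarded before alignment. The assignment describes the ancestry of that domain, which is the only part of each protein we compared.

We should report that **20% (40 of 200) of the predicted Phureja proteins with complete NBS domains belong to the TIR class**, as defined by a clade with 95% bootstrap support. The remaining 160, or 80%, fall outside it.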